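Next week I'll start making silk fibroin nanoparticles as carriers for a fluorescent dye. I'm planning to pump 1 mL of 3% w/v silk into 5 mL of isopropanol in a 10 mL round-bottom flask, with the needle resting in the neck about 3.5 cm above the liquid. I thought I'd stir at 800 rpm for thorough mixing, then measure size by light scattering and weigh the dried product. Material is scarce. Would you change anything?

Your particles form as each drop of silk mixes into the isopropanol, and what you recover depends on the fall and the stirring together. Raising the needle improves yield under weak stirring, but from 3.5 cm you should expect about two-thirds less at 800 rpm than at 200 rpm. Aiming for the fastest mixing would waste your silk.

Start with a compromise. Clamp the tip 1.75 cm above the liquid surface and stir at 400 rpm with a 15 × 6 mm bar. Deliver your 1 mL at 1 mL/min through a 0.33 × 51 mm needle, working at 18–22 °C.

Measure size, polydispersity and yield for every batch. If you need to adjust them, compare combinations of height and speed while holding the flow rate Q and needle bore d constant. This keeps the wall shear rate in the needle, 32Q/(πd³), from changing too.

Choose the combination that gives acceptable size and polydispersity with good recovery, and set the needle height with a ruler before each preparation.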